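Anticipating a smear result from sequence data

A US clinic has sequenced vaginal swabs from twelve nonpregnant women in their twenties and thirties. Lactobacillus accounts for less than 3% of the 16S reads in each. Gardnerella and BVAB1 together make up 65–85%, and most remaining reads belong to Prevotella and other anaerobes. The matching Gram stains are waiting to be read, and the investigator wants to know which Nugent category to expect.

Before converting a profile with few lactobacilli into a score, look at what has replaced them. The conversion becomes unreliable when Gardnerella and BVAB1 are scarce too. In particular, communities dominated by Enterococcus or Staphylococcus most often score 0–3, even though the rules imply 4–6.

These twelve profiles are rich in Gardnerella and BVAB1. This is the kind of community the Nugent system was built to recognize, so the ordinary translation into morphotypes applies.

The score has three components. Large Gram-positive rods contribute zero points when plentiful and four when absent, so allow about three or four here. Small Gram-variable or Gram-negative rods, including Gardnerella and Prevotella, contribute up to four points as their numbers rise, and should be near that maximum. Curved rods, which can include BVAB1, add up to two more.

The investigator should therefore expect the high category, 7–10. Read proportions cannot fix the exact number of cells per field, so each woman's actual score comes from the routine reading of her slide.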